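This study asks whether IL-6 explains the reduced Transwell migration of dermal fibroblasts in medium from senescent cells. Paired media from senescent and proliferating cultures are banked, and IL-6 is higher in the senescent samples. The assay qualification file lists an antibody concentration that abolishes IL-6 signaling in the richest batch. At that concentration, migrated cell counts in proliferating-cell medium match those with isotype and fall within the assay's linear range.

**Dose.** All batches will receive the single saturating concentration on file. A search for partial neutralization is needed when normal amounts of a factor support migration, because full blockade can then suppress movement and mask recovery. The qualification counts show that these fibroblasts migrate normally with IL-6 blocked, so no dose series is planned.

**Groups.** Each pair of media will be tested with anti-IL-6 and with concentration-matched isotype. Serum will serve as the positive control. Replicate inserts will be averaged, and the independently prepared pair will be the unit of analysis.

**Primary estimate.** The recovered fraction will be (A − S)/(P − S), where A is the count in senescent medium with antibody, S is the count in senescent medium with isotype, and P is the count in proliferating-cell medium with isotype. We will report its mean and confidence interval alongside the raw counts.

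**Interpretation.** An estimate close to one will support IL-6 as a major mediator. A precise estimate close to zero will be accepted as evidence that blocking IL-6 alone does not relieve the defect.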